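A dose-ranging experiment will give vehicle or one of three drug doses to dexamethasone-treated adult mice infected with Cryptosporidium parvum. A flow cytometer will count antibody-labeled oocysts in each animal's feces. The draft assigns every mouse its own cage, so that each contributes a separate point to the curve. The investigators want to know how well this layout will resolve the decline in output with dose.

Expected control output is pμ, where p is the fraction shedding and μ is their mean count. A dose removing fraction f therefore opens a gap of fpμ.

Isolation can lower p from nearly one to roughly 0.6 and cut output severalfold or more. Every gap then shrinks, whichever instrument counts. Sharing cages instead multiplies the required sample by 1 + (m − 1)ρ, for m cagemates with correlation ρ, a cost you can budget for.

So house fours, randomize cages, analyze cage means, and separate mice only briefly for pellets. Evidence for the effect's size is thin, so pilot your controls.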